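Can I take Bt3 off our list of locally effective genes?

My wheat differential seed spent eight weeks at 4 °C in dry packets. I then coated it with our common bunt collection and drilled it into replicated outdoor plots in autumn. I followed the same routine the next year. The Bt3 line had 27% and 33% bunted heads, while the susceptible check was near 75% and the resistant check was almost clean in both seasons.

Bunt incidence depends on the growing environment as well as on the wheat and the fungus. That is why a score above 10% remains unconfirmed when it comes from inoculated seedlings given long, constant chilling and then raised indoors.

Your eight cold weeks were simply storage of dry, uninoculated seed. Infection and growth took place in the field, where the cutoff applies. Bt3 clearly exceeded 10% bunted heads in both seasons with sound checks, so take it off the list and record it as overcome by this collection.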